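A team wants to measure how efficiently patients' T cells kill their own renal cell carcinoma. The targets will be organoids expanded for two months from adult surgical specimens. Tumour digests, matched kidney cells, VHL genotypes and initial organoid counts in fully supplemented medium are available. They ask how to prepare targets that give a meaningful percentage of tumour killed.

Grow the targets with EGF but without A83-01 or R-spondin1. A digest contains tumour and normal cells. If these multiply by factors t and n per passage, their ratio changes by (t/n)^k after k passages, so even a modest normal advantage compounds.

Removing those two supplements lowers n while generally sparing t. Removing EGF usually lowers t, whatever VHL loss suggests. Since selection depends on both terms, withdraw each factor from tumour and normal cultures in parallel, comparing counts with their own full-medium controls. Mixed cultures may behave differently, so confirm tumour mutations before adding T cells.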